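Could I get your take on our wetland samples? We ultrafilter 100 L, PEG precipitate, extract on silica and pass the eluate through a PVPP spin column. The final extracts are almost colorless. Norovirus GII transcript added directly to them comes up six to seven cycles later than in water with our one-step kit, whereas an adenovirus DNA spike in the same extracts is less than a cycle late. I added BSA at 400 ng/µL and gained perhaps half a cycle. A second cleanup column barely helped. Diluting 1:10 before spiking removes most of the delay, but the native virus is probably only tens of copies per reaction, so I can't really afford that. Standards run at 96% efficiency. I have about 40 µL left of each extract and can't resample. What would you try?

I'd add T4 gene 32 protein (gp32) at 25 ng/µL final, keeping the BSA. Late RNA with nearly normal DNA points to RT inhibition, which colorless extracts can still cause, and further cleanup will cost you virus. gp32 binds single-stranded nucleic acids and probably assists reverse transcription.

It doesn't help in every lab, so check first. Pool a few microliters from each extract and compare spiked pool with spiked water, with and without gp32, keeping your usual extract fraction in 10 µL reactions. Aim for under one cycle of delay. If it works, use it in standards too.

Otherwise, try an inhibitor-tolerant mix such as TaqMan Fast Virus 1-Step or UltraPlex ToughMix.

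RNase carryover is the other candidate. If preincubating transcript in extract worsens the delay, add RNase inhibitor at about 1 U/µL.

Failing that, try two-step RT with SuperScript IV, or the smallest dilution that works, perhaps 1:3, across extra wells. Reserve 25 µL of each extract at -80 °C until you've settled the method.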